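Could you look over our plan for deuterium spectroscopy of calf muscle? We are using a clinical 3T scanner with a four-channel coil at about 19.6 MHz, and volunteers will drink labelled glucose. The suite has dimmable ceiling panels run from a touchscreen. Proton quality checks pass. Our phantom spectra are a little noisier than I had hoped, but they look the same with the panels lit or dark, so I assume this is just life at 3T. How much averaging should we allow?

What catches my eye is the touchscreen. Controls of that kind can darken the panels while leaving their drivers and power supplies energised. Any interference from those electronics could be in both of your spectra, so their agreement does not clear the lighting. Proton checks cannot clear it either, because they listen at another frequency. Before choosing the averaging, get a reference with the lighting isolated at its circuit breaker.

1. Have facilities find and label that breaker, which may be in the technical room. Confirm that you may operate it and that ventilation, oxygen monitoring, the intercom and emergency lighting stay available.
2. Put the phantom in the coil, shut the RF door and acquire deuterium noise with transmission disabled. Hold gain and bandwidth constant.
3. Cycle several times through panels lit, panels off at the touchscreen, and breaker off, so that drift cannot fool you.
4. Examine the noise spectrum and standard deviation of all four channels, along with their covariance.
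5. Divide each state's standard deviation by the breaker-off value to get R. That state keeps 1/R of the signal-to-noise ratio and requires R² times the averages. An R of 1.4 would roughly double your scan.

Unless the touchscreen proves just as quiet, isolate the circuit for every volunteer. Settle them, explain that it will be dark, close the door and switch off the breaker, even if the panels are already out. Make sure you can still monitor them, then compare a short noise scan with a similarly loaded breaker-off reference. If it is high, check the door seal and other powered equipment. Keep the breaker off until acquisition ends, and restore it before bringing them out. Run prescans and calibration phantoms the same way, since transferring coil weights assumes similar noise covariance.

This advice rests on experience at a single 7T site. If your suite shows no repeatable difference, the touchscreen will do.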